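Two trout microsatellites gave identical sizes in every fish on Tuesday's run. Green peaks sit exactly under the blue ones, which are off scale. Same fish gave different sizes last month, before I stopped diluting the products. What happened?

This is almost certainly pull-up from overloading. The undiluted blue product saturated the detector, so the software could no longer separate the dyes and assigned some blue signal to green. Those false peaks are being called as your green locus, which is why the sizes match.

You shouldn't need to repeat the PCR:

1. Take a few of Tuesday's products and run them at last month's dilution. If you're unsure of it, try 1:10, 1:20 and 1:50, loading 1 µL in about 10 µL of formamide with size standard.
2. Aim for peaks of roughly 1,000 to 4,000 RFU on a 3130, or up to about 10,000 on a 3500 or 3730. The matching green peaks should vanish, leaving last month's genotypes.
3. Rerun the plate at the best dilution and rescore both loci, because off-scale blue peaks can also be mis-sized and show exaggerated stutter.

If dilution makes the real green alleles too faint, dilute only the blue product before pooling or, in a multiplex, try halving the blue primer pair. If green still appears beneath blue peaks that are comfortably on scale, check the dye set selected and ask for a fresh spectral calibration.

Recheck any other plates run since you stopped diluting, as pull-up in just a few fish can pass for a real allele.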